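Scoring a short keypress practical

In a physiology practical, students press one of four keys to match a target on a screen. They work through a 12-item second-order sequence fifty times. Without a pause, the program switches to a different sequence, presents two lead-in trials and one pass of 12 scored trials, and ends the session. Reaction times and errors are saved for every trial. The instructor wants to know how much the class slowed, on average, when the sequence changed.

The ordinary subtraction is appropriate. For each student, take the median correct reaction time across the scored transfer trials and subtract the median from the final cycles of training. Leave out the lead-in trials, since a second-order sequence needs two preceding targets to predict the next. Report the class mean of these differences with a confidence interval.

Pooling a transfer block can mislead when the new sequence repeats many times. People begin adjusting their predictions within two or three repetitions, so later, faster responses dilute the initial disruption. A baseline that includes a return to the trained sequence can also be raised by readjustment. Such designs need to be examined one repetition at a time.

Here the session ends after one pass of the new sequence. There are no later repetitions to dilute the score and no return trials to inflate the baseline. Dividing these 12 trials into smaller windows would only add noise. Individual scores will be imprecise with so few responses, but the instructor wants a class average, and the usual contrast supplies it.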